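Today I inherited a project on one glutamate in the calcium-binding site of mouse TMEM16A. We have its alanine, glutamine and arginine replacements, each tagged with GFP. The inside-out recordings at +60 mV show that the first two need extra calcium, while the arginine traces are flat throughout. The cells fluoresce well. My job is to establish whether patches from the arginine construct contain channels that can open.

My instinct is to add more calcium, but that relies on the very site we altered. After a charge reversal, even 10 mM may do nothing. Strontium is tempting because its wildtype EC50 is about 8 µM, against roughly 1 mM for cadmium. However, that ranking will not predict the mutant. Strontium is another hard, oxygen-seeking ion and loses potency along with calcium. I need whichever activator loses least, and that is the softer cadmium, even though it starts a thousandfold behind calcium. It works without an introduced cysteine, so I can use the existing construct.

I will prepare 140 mM NaCl, 10 mM HEPES and 10 mM CdCl₂ at pH 7.2, keeping all chelators out. The millimolar dose matters, since 100 µM hardly opens wildtype.

My pilot will span 10 µM to 10 mM on wildtype and the arginine mutant at +60 mV. I will fit current against concentration c using I = Imax/[1 + (EC50/c)^h], where h is the Hill coefficient. If the curve is still climbing at the top, I have only a lower limit for the EC50 and cannot call the current maximal.

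In the main recordings, the calcium series goes first and cadmium goes at the end. I will wash afterward to see the current disappear, and run untransfected patches to make sure they stay quiet.

If only cadmium works, I can say that the protein reaches the membrane and opens but has defective calcium activation. I cannot say that its site is intact. If nothing works, I have no answer, particularly in an old patch that may have run down.

Later I can compare all three replacements with all three ions. Shifts that depend on the ion, together with a severe arginine effect, would suggest direct contact without proving it. Should we move to double mutants or another channel, I will screen different ions afresh, because cadmium might fail or even block.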